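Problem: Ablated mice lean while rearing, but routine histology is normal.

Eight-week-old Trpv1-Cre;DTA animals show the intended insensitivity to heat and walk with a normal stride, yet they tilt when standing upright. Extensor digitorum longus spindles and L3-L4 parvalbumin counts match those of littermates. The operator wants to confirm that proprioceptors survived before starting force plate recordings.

Examine the pathway serving the back. Against littermates, count parvalbumin/Runx3 neurons in T6-T9 ganglia, innervated spindles in matched erector spinae regions, and VGLUT1 boutons on median motor column neurons.

Trpv1 is active before birth in some proprioceptors of this pathway, exposing them to Cre-driven ablation. Their molecularly distinct limb counterparts dominate routine samples, so even losing half the back type lowers lumbar counts by only about 5%.

If back measures are reduced, record proprioceptor loss as a possible contributor to the tilt. Its effect on posture remains unproven.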